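How can an accurate assay give too large an answer? Warm citric acid etches iron oxide nanoparticles, so measuring all the iron in the fluid counts dissolved material as particles and exaggerates their mass.

Likewise, summing soil DNA from all plant pathogens can exaggerate the threat to potted grass, when a dominant fungus probably attacks only moss. In each, a mixture is named after one member.

**Worked case**

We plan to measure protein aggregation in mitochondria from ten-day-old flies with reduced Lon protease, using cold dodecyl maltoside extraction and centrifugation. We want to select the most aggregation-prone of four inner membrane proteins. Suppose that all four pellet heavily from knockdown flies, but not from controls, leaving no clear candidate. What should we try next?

Each pellet band is also a sum. Protein in poorly extracted membranes or weak assemblies would swell it, as dissolved iron and the suspected moss parasite swell theirs, making all four candidates look strongly aggregated. Unlike DNA reads, however, a band cannot be sorted afterwards, so the separation must be physical.

In LONP1-depleted cells, sonication frees most pelleting COX2, a membrane protein, but leaves matrix aggregates insoluble. To learn whether flies behave similarly, split fresh detergent lysates and sonicate half, beginning with eight 5-second pulses on ice. Then spin both halves at 20,000 × g for 15 minutes. A known aggregate should remain pelleted while VDAC is extracted. Favor candidates whose excess over controls survives sonication.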